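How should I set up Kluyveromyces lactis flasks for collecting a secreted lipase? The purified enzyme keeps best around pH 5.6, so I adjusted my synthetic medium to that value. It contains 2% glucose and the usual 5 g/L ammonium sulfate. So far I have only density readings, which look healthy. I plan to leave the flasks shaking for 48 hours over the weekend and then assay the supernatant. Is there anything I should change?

Yes, change the nitrogen source. Growth on ammonium can drag the pH into the threes, however carefully you set it. Switching wholly to urea tends to push pH upward and can slow some yeasts considerably. Supplying both lets their effects largely cancel while preserving growth.

For one liter, use **2.5 g ammonium sulfate and 2.5 g urea**, 1.7 g yeast nitrogen base lacking amino acids and ammonium sulfate, 20 g glucose and your supplements. Include 11.6 mL of 1 M disodium phosphate and 4.2 mL of 1 M citric acid. Adjust to 5.6 with either stock and filter-sterilize, since autoclaving breaks down urea.

Expect a drop of a few tenths of a unit. At your pH, five times as much buffer gives tighter control without hurting growth. Do not carry that over to pH 7, where even about 35 mM causes a long lag.

Secreted yields are untested with this recipe, and citrate binds metals. Run a weekday pilot beside your old medium, checking growth, lipase activity and pH at the start, middle and end.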